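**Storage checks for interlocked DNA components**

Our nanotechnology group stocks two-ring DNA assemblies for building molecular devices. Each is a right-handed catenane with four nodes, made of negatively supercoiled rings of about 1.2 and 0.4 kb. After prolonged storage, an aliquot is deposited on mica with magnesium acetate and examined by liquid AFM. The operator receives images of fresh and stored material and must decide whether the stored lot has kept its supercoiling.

1. Do not pass a lot because it looks compact. The right-handed link favors a positive loop in the large ring, which forms readily after nicking and pulls the crossings into a cluster. Negative supercoiling hinders this loop, so intact stock can look more open than damaged stock.
2. Deposit ordinary plasmids, both supercoiled and nicked, in the same buffer. Expect magnesium deposition to remove most supercoil crossings. If it does, treat increased catenane clustering as a possible sign of nicking.
3. Deliberately nick some fresh assembly and image it beside untreated material. This establishes the direction for our construct, which matters because the evidence is narrow. It may not extend to left-handed links, much larger rings or stickier surfaces.
4. Assign open, clustered, taut, bow-tie or unclassified shapes from the crossing regions and the branches leaving them. Include molecules you cannot trace, because omitting them hides clustering.
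5. Hold any lot that has shifted toward the nicked reference, and confirm by electrophoresis, since shape alone does not prove strand breakage.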